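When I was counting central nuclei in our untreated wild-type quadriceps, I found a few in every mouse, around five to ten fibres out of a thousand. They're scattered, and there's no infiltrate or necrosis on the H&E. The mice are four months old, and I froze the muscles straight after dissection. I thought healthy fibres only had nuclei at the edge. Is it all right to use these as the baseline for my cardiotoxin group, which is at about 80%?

Yes, use them. Five to ten fibres per thousand is 0.5 to 1%, which is normal for healthy adult mouse muscle. Peripheral nuclei are the rule, but occasional fibres have a central one, probably from everyday repair, and in mice these can persist for months. With no necrosis or infiltrate, nothing here suggests a problem, and the background is tiny beside 80%.

For the comparison:

1. Use the same quadriceps region and scoring rule in both groups.
2. Calculate one percentage per mouse, since the animal is your replicate.
3. Report the baseline as measured, without subtracting it from the cardiotoxin values.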